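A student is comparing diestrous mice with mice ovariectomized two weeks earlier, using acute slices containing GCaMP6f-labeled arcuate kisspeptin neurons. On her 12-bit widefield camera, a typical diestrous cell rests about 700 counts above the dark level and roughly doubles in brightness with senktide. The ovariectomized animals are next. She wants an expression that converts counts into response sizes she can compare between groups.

Those 700 counts come from intact tissue alone. After ovariectomy, these cells can rest several times brighter, without evidently more indicator or more frequent events.

Ignoring background, write recorded counts as C = D + kPtB, where D is camera offset, k is sensitivity, P is power, t is exposure and B is intrinsic brightness. With resting brightness B0 and fractional response r, the peak is D + kPtB0(1 + r).

Subtracting D and calculating (F − F0)/F0 returns r, but only if that peak stays below 4,095. Suppose B0 quadruples. Rest becomes 2,800 counts, and a doubling requires 5,600. The camera clips, and normalization cannot recover the loss.

The requirement is therefore P < (4,095 − D)/[ktB0(1 + r)]. Since ovariectomy can increase both B0 and the senktide response, and their size is poorly established, she must pilot senktide in both groups. If no common power works, she should fix exposure and gain, match baseline histograms by adjusting illumination, record the power and recheck peaks. Even unclipped amplitudes need caution, because a higher F0 shrinks the same absolute rise.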